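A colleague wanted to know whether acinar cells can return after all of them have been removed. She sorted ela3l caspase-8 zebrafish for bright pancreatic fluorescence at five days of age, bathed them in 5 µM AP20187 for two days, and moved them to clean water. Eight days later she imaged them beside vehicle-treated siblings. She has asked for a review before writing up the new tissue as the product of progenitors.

These images cannot establish that conclusion, because the drug was given while the pancreas was still proliferating rapidly. On that schedule, expect roughly a twentieth of the tissue to remain and soon start dividing. The likely explanation is that immature cells activate ela3l after the drug is gone, so a stronger dose would not help. By the eighth day, partial and virtually complete ablations look much alike.

She should repeat the same exposure from seven to nine days of age. Groups should be fixed at washout and every second day through day 8, each after 48 hours in EdU. Days 2–4 provide the test: treated volume divided by sibling control volume should approach zero, and reporter-positive nuclei carrying EdU should be nearly absent. She should confirm the loss with ela3l and trypsin qPCR.

Recovery that stalls and then accelerates around days 6–8 would fit her proposal. A ptf1a reporter should reveal a handful of ela3l-negative candidates in the pancreatic head, although their contribution remains unproven without permanent lineage tracing.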